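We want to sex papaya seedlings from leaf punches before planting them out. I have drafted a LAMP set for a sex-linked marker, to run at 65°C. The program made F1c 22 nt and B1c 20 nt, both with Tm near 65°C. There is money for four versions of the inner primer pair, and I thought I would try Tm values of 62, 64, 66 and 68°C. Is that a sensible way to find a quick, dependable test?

Spend those four orders much lower. Your versions all cluster around the conventional design, whereas speed or background often improves when F1c and B1c are only 12-17 nt. These segments form stems within a single strand, which probably makes them more stable than a two-strand calculation suggests.

Keep F2, B2, the outer primers and the loop primers as drafted. Take bases off the 5′ ends of both stems to reach roughly 17 nt (57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). Calculate nearest-neighbor Tm for the stem alone, leave extra bases if your marker is AT-rich, and check the whole primers for dimers.

Give every version 90 minutes with replicates of marker-positive DNA and of water. Group the versions by how badly their worst water tube behaves, then take the quickest from the cleanest group. Test all four, because performance shifts irregularly with length.

These ranges rest on limited evidence, so verify your choice with about 20 negatives and serial dilutions in leaf extract.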